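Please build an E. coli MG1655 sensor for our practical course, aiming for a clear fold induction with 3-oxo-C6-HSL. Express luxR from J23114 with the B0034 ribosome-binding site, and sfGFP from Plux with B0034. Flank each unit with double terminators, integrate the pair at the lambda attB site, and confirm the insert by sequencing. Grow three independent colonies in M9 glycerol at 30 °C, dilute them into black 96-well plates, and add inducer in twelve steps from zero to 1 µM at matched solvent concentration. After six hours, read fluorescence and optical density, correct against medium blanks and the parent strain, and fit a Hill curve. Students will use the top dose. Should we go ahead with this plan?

The students need a large, repeatable difference between no inducer and the top dose, so my first concern is whether a weak promoter in single copy makes enough LuxR. J23114 is modest, but B0034 is a strong ribosome-binding site, and LuxR typically responds to this inducer at nanomolar concentrations. Limited LuxR might shift the midpoint upward or lower the plateau, yet I would still expect 1 µM to be at or near saturation. The titration will show that directly.

Next I ask whether induced wells could look brighter for some other reason. Solvent is matched, and the inducer should add no appreciable fluorescence at this concentration. MG1655 has the related receptor SdiA, but it makes no acyl-homoserine lactone of its own, and any contribution SdiA made at Plux would still be a response to the added compound. The parent strain lacks the burden of the insert, but one copy of sfGFP is unlikely to change growth or autofluorescence enough to spoil the subtraction, and optical density would reveal a growth difference.

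The uninduced signal may sit close to the parent's, which would make the exact fold change noisy. That would affect the precision of the number while leaving the induction obvious, and M9 keeps the background low. Double terminators should limit read-through from the chromosome and between the units. Six hours at 30 °C allows a few doublings in glycerol and ample time for sfGFP to mature, while the lactone should be sufficiently stable near neutral pH.

I am fairly confident this will give the class a clear response, and the sequencing, independent colonies and full dose curve already cover the plausible failures. I will build and test the sensor as written.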